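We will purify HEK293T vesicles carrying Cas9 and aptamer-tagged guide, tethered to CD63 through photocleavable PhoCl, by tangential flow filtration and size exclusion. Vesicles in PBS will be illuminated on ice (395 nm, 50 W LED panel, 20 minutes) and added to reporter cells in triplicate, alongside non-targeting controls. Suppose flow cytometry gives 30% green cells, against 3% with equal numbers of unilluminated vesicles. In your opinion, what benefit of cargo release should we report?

Tethering to CD63 helps load Cas9 into vesicles, but cargo that stays anchored to a membrane has difficulty reaching the recipient cell's nucleus. Cleaving PhoCl removes that anchor. Because illumination follows purification and equal vesicle numbers are applied, both arms start with the same cargo load. The recipient cells are never illuminated, and the non-targeting controls will show whether green fluorescence depends on guide-directed editing.

One might wonder whether 20 minutes under a 50 W panel damages the guide, Cas9 or vesicle membranes. RNA and ordinary protein residues absorb very little at 395 nm, far from their peaks near 260 and 280 nm. PBS lacks the riboflavin and other photosensitisers found in culture medium, size exclusion removes most of those carried over, and the ice limits heating. Substantial damage is therefore unlikely. Direction matters too, since any loss of activity would fall on the illuminated sample and reduce its editing. It could make the measured benefit slightly conservative, but it could not explain a rise from 3% to 30%. This concern does not change the interpretation or call for a correction.

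The difference is also far larger than the usual scatter among triplicate flow cytometry wells. The 3% seen without illumination is unsurprising, as a little cargo can come off its tether or be packaged untethered. Give the replicate values and the non-targeting background alongside both percentages, and state the vesicle dose, because the ratio will narrow as the reporter approaches saturation.

In my opinion, with non-targeting controls near zero, you should report that light-triggered cargo release increased functional Cas9 delivery about tenfold, as measured by reporter activation, from 3% to 30% of cells at equal vesicle dose. That is a gain of 27 percentage points.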